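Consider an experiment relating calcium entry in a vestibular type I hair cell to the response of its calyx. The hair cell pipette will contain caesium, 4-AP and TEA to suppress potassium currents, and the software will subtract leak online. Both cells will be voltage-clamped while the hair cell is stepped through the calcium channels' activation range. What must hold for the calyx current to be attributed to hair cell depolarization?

In young mouse crista with K+-based pipettes, both intact pairs and some with failed presynaptic seals produce transmission-like calyx currents. Caesium is not known to change this, so the evidence must come from the hair cell electrode.

By Ohm's law, an open 10 MΩ pipette passes −10 nA at −100 mV, whereas a seal above 100 MΩ leaks under 1 nA. A clamped membrane also charges, producing capacity transients. Voltage-gated currents would be a third sign, but your blockers remove most.

Therefore, bracket protocols with ±10 mV steps around −100 mV, with subtraction and cancellation off, and keep only runs retaining that seal and those transients.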